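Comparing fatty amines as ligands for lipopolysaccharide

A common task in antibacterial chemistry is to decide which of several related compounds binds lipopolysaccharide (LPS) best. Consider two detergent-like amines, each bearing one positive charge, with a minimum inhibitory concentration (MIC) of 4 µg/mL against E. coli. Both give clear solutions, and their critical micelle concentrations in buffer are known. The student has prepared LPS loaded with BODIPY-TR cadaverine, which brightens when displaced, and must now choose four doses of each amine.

Choose 0.5, 1, 2 and 4 µg/mL, doubling from one eighth of the MIC. Despite their single charge, such amines can displace considerable probe at these doses. Chasing a plateau can understate binding, because fluorescence may drop from around twice the MIC, even at half the critical micelle concentration. The likely, though untested, explanation is that micelles containing both amine and LPS gather and quench the probe. Neither clear wells nor LPS-free blanks exclude this. The window is provisional, so inspect each curve and compare only its ascending part, at matched molar concentrations.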